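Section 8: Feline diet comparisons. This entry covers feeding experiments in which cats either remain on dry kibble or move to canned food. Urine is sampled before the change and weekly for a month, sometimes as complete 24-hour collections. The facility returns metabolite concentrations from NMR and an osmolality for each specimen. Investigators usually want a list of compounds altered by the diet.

Cats eating canned food generally take in more water and pass weaker urine. Dividing everything by osmolality corrects only the signals that weaken with it. If osmolality drops from 2,000 to 1,000 mOsm/kg, a constant background appears to double on the new diet. Steps 1 and 3 are the main protection, and both use raw concentrations.

1. Open the spectra with the lowest osmolalities and verify assignments and fits. Tabulate values under the quantification limit by diet and week. A clear peak on kibble may be only fitted noise on canned food. Drop widely unreliable compounds, or confine them to comparisons where they can be measured. This may cost a sizable part of the panel.

2. Where just a few values are low, keep them with a flag. Enter true nondetects as censored observations, because a fixed replacement divided by osmolality merely records water intake.

3. Graph concentration against osmolality with both axes logarithmic. A slope of about one supports division, while a tight horizontal band does not. Repeat within each diet and week, because a real dietary increase can offset dilution in the combined graph. This screen has no validated cutoff and has not been benchmarked, so judge slopes against their confidence intervals and replicate precision.

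4. Take compounds that ignore dilution out of the table to be normalized, and document the reason. Any that matter can be assessed without division.

5. Divide the remaining concentrations in µmol/L by osmolality in mOsm/kg, giving roughly µmol/mOsm. Take logarithms so that models compare proportional changes.

6. Reinspect anything that follows the reciprocal of osmolality across weeks. Agreement with creatinine or probabilistic quotient normalization is no reassurance, as both have the same weakness.

7. For complete collections, multiply concentration by volume and compare diets over matching periods, since a normalized difference need not mean different excretion. Spot specimens cannot support this step.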